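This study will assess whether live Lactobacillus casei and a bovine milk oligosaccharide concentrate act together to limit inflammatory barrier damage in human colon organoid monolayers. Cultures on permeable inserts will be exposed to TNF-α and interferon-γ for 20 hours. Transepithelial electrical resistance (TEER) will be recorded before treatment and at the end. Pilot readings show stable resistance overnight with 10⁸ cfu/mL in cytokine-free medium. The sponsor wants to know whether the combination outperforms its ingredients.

The inoculum will be selected under cytokine challenge, with 10⁵ cfu/mL as the provisional choice. Lactobacilli multiply overnight, and synergy with oligosaccharides can peak at low inocula and disappear above 10⁷. The pilot does not validate 10⁸, because excessive doses can leave unchallenged monolayers intact.

1. We will calibrate the cytokines to leave about 20% of baseline TEER, and choose an oligosaccharide concentration giving under 10% protection alone.

2. Bacteria will be washed, since MRS broth can itself protect. Tenfold steps from 10³ to 10⁸ cfu/mL, with and without oligosaccharides, will be applied directly to the cells two hours before challenge.

3. Every run will include untreated, cytokine-only and cytokine-plus-oligosaccharide wells. The positive reference will be 20% MRS with cytokines, provided it protects here. Otherwise we will use a validated cytokine inhibitor.

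4. R will be final TEER divided by baseline. Protection will be P = 100 × (R_test − R_cytokine)/(R_reference − R_cytokine).

5. At each inoculum, synergy will be S = P_combination − P_bacteria − P_oligosaccharides. We will select the largest mean S, extending the series if it falls at either end. The bacteria-only optimum will not guide selection, as it can be a hundredfold higher.

6. Final bacterial counts, pH and epithelial viability will be recorded. Acidity will not justify excluding wells or adding buffer, because protective cultures can reach pH 5 and neutralization may weaken their effect.

7. Independent experiments at the selected inoculum will provide the reported S and its confidence interval. They will include pH-matched lactic acid, killed bacteria with oligosaccharides, and live bacteria with lactose, to test whether acid, bacterial material or a simple sugar explains the result.

Support for the starting density is limited and comes from a different strain, cell model and challenge. We will therefore report the whole curve, and conclude that synergy was not detected only after examining the full range.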